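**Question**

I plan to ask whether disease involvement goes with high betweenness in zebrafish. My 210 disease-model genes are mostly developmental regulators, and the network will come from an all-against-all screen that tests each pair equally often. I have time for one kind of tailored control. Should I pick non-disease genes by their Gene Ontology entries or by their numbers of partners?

**Best answer**

Popular genes won't gain edges from extra scrutiny, since every pair gets equal testing.

What remains is that your list is rich in a second trait that may move the score, and any such trait can masquerade as the one you care about. Mice with spinal compression can seem weaker on a walkway despite better motor capacity, probably because pain shortens their steps. Similarly, developmental regulators may bridge pathways whether or not they cause disease, inflating your apparent effect. That is established in outline for human networks, but only a suspicion in fish.

Use the annotations. Disease genes collect in functions with distinctive positions, and equal partner counts don't give equal functions. Don't sample term by term, because every gene brings its other terms along. Begin with 210 random annotated non-disease genes, and keep swapping members whenever that reduces the squared mismatch in counts, summed over several dozen broad terms. Repeat for 1,000 sets, and check that they aren't nearly identical. If function explains the gap, it should disappear against these sets.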